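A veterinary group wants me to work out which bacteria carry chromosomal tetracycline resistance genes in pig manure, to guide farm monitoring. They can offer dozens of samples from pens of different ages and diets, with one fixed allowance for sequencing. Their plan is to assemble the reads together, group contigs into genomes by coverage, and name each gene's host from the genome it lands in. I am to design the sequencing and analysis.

The routine choice would be to sequence every pen lightly and run CONCOCT, MaxBin or MetaBAT, but those programs bin simulated communities less accurately as fixed reads are stretched across more samples. I should anticipate that in manure too, where one misplaced contig could pin resistance on the wrong bacterium.

With those programs, I'd begin at 10–20 deeper samples spanning ages and diets, and calculate coverage for each separately. If every pen must be included, I'd use MetaGen's multinomial mixture of raw counts, which improves under the same stretching. Why does it improve? I think the likeliest answer is that each added sample helps distinguish species' abundance profiles. It needs those profiles to differ and only partly resolves strains, so I won't promise strain-level hosts.

Reports from different labs don't all line up. I'll therefore simulate our allowance over 5 to 80 samples, with resistance genes in known genomes, and score both the bins and the host calls. My working design is 15 contrasting pens, which I'll replace if another split names hosts more reliably.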